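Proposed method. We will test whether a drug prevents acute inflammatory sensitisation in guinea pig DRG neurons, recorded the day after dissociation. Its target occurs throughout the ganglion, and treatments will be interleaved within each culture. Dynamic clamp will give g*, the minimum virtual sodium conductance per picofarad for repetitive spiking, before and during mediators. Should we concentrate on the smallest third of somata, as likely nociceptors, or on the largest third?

Reviewer's comments. Variation between cultures need not confound this, since each supplies both treatments. Selecting by size, though, may also select the baseline of the very quantity whose fall you want to measure. When groups converge on one endpoint, the group that starts nearest offers the smallest signal.

In the DRG preparation where this assay is established, small neurons lie near their tipping point. Mediators lower their g* by just 10–30%, compared with 45–65% in medium–large neurons. I suspect the same ordering in guinea pig, in which case the smallest third could make an effective drug appear useless. I favour the largest third, but the usual 30 µm cutoff may not transfer between species.

1. Pilot both size classes with vehicle. If the suspicion holds, larger cells should start higher and fall further.
2. Reset to −65 mV and find each condition's own rheobase, raising conductance until that stimulus evokes more than three spikes.
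3. Subtract g* during mediators from g* before. Retain cells that reach zero, and avoid log ratios.
4. Run the drug comparison in the class with the clearer shift.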